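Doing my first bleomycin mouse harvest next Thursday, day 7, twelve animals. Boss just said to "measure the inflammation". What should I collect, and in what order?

Collect lavage for cell counts and protein, the left lung for histology and the right lung for freezing. Confirm that plan with your boss, and practise cannulation on a spare carcass beforehand. Label tubes the day before, alternate treatment groups and allow 20 minutes per mouse, ideally with a helper.

Weigh each mouse and give your approved anaesthetic overdose, avoiding cervical dislocation, which bloodies the lavage. Take blood from the vena cava into EDTA for plasma. Cannulate the trachea with a 20G catheter, tie it in and lavage gently three times with 0.8 mL of cold PBS. Record the return and keep the first wash separate, all on ice.

Open the chest and perfuse the right ventricle with 5 to 10 mL of PBS. Tie off the right lung and snap-freeze its lobes for RNA and protein. Inflate the left with 10% buffered formalin at 25 cm of water pressure, tie it off and fix for 24 hours for H&E.

Spin the lavage at 400 g for five minutes at 4°C, and freeze the first supernatant at −80°C for total protein and IL-6. Pool each mouse's pellets, count that day and cytospin about 50,000 cells per slide. Stain with Diff-Quik and classify 300 cells blind. Expect more macrophages, neutrophils and lymphocytes. Hydroxyproline is more useful at days 14 to 21.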